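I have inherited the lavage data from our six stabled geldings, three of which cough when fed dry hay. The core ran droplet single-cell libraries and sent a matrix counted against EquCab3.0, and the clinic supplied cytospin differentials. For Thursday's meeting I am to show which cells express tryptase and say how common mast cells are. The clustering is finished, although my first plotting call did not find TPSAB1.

Before I put that down to dropout, I need to know what this reference calls the gene. I could try TPSB2 and then trawl the LOC entries, but neither search would find counts filed under another gene's valid symbol. That seems to have happened in EquCab3.0, reportedly with NCBI release 103, where tryptase goes by RET.

First I will settle which cluster holds the mast cells, using MS4A2, FCER1A, LTC4S, HPGDS and GATA2. Then I will order its markers by fold change and read the top few dozen for anything biologically odd. A receptor tyrosine kinase sitting where I expect an abundant granule protease would be my lead.

The decision rests on the protein. I will ask the core for the exact annotation they used, translate its RET coding sequence and align the product with human tryptases. About 275 residues would fit tryptase, whereas about 1,100 would fit real RET. I also want strong homology and an intact histidine, aspartate and serine triad. I cannot skip this, since their release may already have the right name, and a product description could simply repeat the error.

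Next I will run `FeaturePlot(obj, features = "RET")` and `VlnPlot(obj, features = "RET")` to see whether the signal follows MS4A2 and FCER1A. If everything fits, my slide will read "tryptase (annotated as RET)", and I will amend our gene mapping before anyone converts orthologues or tests pathways. That would be a strong but indirect identification, leaving TPSAB1 versus TPSB2 open.

As for abundance, I will put each gelding's cytospin percentage beside his sequencing percentage. Sequencing horse lavage tends to under-recover mast cells and granulocytes, and relaxing the filters is unlikely to bring them back, so a small cluster would not show that these cells were scarce in the airway.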